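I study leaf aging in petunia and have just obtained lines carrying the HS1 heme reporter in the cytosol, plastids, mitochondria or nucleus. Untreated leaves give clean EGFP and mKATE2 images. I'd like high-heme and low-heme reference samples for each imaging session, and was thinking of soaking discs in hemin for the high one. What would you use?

Use 5-aminolevulinic acid for high heme (0.5–2 mM in 20 mM Tris, pH 7.4, in darkness) and gabaculine for low heme (125–500 µM), each for 24 hours. Both act through the leaf's own synthesis, whereas hemin without surfactant may not register even in the cytosol, probably owing to limited uptake. Against age-matched mocks, EGFP/mKATE2 should fall with the former and rise with the latter in cytosol, plastids and mitochondria, with little nuclear change. Results vary across labs and petunia may differ, so pilot all three compounds first.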